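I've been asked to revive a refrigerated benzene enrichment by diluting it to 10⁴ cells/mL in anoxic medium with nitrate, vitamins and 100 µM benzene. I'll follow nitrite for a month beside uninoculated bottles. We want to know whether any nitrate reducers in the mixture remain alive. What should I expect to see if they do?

Nitrite pools the work of many organisms, and pooled signals exaggerate any single contributor. I'm reminded of antibody assays for the blood protein ANGPTL3, which overstate its active form by counting apparently inactive chains too. In a culture this dilute, substantial nitrite can appear before any benzene is used, probably at the expense of vitamins.

That only produces an error if I assign the total to one contributor. My question, however, covers every nitrate reducer present. A cell respiring nitrate on vitamins is as much a survivor as one using benzene, so the early activity may well occur without changing my answer.

I expect survivors to show themselves through a sustained nitrite rise above the uninoculated bottles. I'll run the ordinary colorimetric assay and, if that rise appears, report that live nitrate reducers remain.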